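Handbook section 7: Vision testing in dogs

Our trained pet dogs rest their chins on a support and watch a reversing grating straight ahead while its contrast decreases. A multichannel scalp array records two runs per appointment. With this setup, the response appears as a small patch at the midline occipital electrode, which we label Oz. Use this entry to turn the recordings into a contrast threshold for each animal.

1. Subtract the mean of Oz and its four surrounding electrodes, all verified clean, from each channel. This Laplacian-like reference removes local background that survives whole-head averaging.

2. Take thresholds from the one electrode with the strongest z-scores at high contrasts. Pooling the five waveforms would give zero.

3. Accept smaller voltages. Detection improves whenever noise shrinks proportionally more than the response.

4. Compare z-scores and run-to-run agreement against whole-head referencing before adopting this routinely. The supporting evidence is human, and canine heads differ.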